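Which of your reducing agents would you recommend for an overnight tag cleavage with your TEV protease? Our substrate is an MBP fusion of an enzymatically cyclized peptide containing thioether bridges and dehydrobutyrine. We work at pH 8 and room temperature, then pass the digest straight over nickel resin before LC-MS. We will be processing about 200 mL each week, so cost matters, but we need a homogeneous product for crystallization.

I'd leave the reducing agent out. TEV protease generally cleaves well overnight without one, and your thioether bridges don't need it. At pH 8, DTT and 2-mercaptoethanol can add to dehydrobutyrine, creating the heterogeneity you need to avoid. Thiol addition is slow in linear peptides, but can be substantial within hours if the residue lies inside a labionin ring, next to the central residue. TCEP can also add to dehydro residues, so it isn't automatically safe.

Start with degassed 50 mM Tris or HEPES and 150 mM NaCl, using 1 mg of freshly thawed protease per 50 mg of fusion. Check the enzyme's storage buffer, since TEV is often supplied with DTT, and desalt it just before use if necessary. Omit EDTA, which can strip nickel, and keep imidazole around 10 to 20 mM for the resin step.

Before committing 200 mL, run 100 µL digests of the cyclized fusion with no reductant and with 0.1 mM TCEP, sampling at two hours, six hours and overnight. Check cleavage by SDS-PAGE and the product by LC-MS, looking for +250 Da from TCEP, or +154 and +78 Da from carried-over DTT and mercaptoethanol. If cleavage is equally poor in both, suspect an inaccessible site, which may need a longer linker.

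If cleavage is only sluggish without reductant, double the protease first. Should that prove too expensive, use 0.1 mM TCEP from a neutralized stock, provided the pilot shows no adduct. It is compatible with nickel resin, and you would need only about 6 mg of the hydrochloride each week. If adducts appear, shorten the digest and try pH 7, where TEV still works well.

For crystallization, acidify the nickel flow-through promptly and finish with reversed-phase HPLC, since nickel removes only the His-tagged components and peptide adducts will pass through with your product.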